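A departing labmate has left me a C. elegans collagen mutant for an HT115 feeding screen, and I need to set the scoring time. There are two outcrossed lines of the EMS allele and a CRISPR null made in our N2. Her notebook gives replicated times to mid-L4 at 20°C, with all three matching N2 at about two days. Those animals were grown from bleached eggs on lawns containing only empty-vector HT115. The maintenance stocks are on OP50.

Her timings come from bleached eggs on pure HT115 and include an independent allele. I would worry if the lines had been judged only on OP50, where a background mutation like RB2355's copper-importer defect barely shows, despite being severe on HT115 without RNAi. Even 1% OP50 carried over can mask it.

Here bleaching removed the old food, and both lines match the CRISPR null and N2 on the screening diet. I'll score adults at the usual three days, compare each clone with the same genotype on empty vector, and confirm hits in the null.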